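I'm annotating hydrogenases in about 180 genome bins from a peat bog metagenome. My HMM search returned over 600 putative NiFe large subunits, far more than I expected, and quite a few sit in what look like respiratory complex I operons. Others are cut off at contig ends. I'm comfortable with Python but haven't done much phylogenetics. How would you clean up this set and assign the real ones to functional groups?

Much of the excess is probably NuoD, the complex I homolog of the large subunit. I'd filter by motif, then classify against HydDB.

- Align hits with HydDB references and known NuoD sequences using MAFFT. Require the nickel-binding cysteine pair near each terminus, which NuoD lacks, inspecting near misses for selenocysteine.
- Keep contig-end fragments separately as provisional, since missing motifs prove nothing there.
- Assign subgroups with DIAMOND against HydDB, reviewing matches below about 50% identity.
- Check ten genes either side for small subunits and maturation genes. Don't reject on context alone, because genuine group 4 operons resemble complex I.

For ambiguous cases, trim the alignment with trimAl, run IQ-TREE with `-m MFP -B 1000`, and accept placements within reference clades with at least 95% support.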